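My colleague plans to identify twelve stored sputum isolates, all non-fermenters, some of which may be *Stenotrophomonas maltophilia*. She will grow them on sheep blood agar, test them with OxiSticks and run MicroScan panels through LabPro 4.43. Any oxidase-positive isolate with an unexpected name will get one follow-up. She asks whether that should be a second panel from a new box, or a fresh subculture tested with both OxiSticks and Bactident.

I recommend the subculture with both products. Under these conditions, some *S. maltophilia* isolates read positive with OxiSticks and are reported as other non-fermenters, because oxidase helps form the biotype code. A new panel given the old entry can simply repeat the mistake.

She should also widen the follow-up to every positive isolate that could be *S. maltophilia*, since a wrong name can look convincing and score well. Looking up its existing wells under both oxidase entries will show whether the name depends on that reading.

Where it does, she should apply both products to the same fresh growth, with controls, and read them blind at their stated times. Two negatives point to the conditions of her first test, and she can use the negative biotype, with 85% or above counting as high probability. A split that repeats points to the product or lot, and leaves that biotype's name provisional. Two positives suggest a real reaction or a shared culture effect. She should record both readings and send every split or doubly positive isolate for independent identification.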